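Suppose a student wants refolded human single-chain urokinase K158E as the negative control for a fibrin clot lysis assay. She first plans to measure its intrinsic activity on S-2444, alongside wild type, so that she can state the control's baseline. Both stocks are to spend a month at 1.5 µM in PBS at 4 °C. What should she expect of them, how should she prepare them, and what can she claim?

When a precursor is almost inactive, a trace of active enzyme can produce most of its apparent activity.

Question 1: Will the stocks give the same readings after a month?

She should not expect so. Uninhibited wild type activates itself and becomes around tenfold more active. K158E resists plasmin but keeps its catalytic serine, and its reading also climbs a little. Cutting by urokinase is one possible explanation, alongside foreign protease and variation between assay days.

Question 2: What handling suits the baseline measurement?

She can keep both stocks with 10 mM benzamidine, a practical measure whose degree of protection is not established. Just before use, she removes it by size exclusion, because leftover inhibitor would make the control look falsely quiet. She then immediately assays 100 nM protein with 50 µM S-2444 at pH 7.4 and 37 °C.

Question 3: If a weak signal remains, does it belong to uncleaved K158E?

It need not, since the column cannot separate two-chain enzyme from precursor of the same mass. She should list that rate as the most the uncleaved control could contribute on S-2444.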